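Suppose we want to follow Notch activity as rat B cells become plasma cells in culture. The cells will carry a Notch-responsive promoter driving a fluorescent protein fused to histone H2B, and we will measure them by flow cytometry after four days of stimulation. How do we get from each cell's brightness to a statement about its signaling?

A histone fusion is usually long-lived, so its brightness reflects a cell's history. Start with background-subtracted fluorescence F0. Without synthesis, n divisions leave roughly F0/2^n. Add S for newly made protein still present and subtract L for inherited protein lost by other routes:

F ≈ F0/2^n + S − L.

Only S reflects reporter expression during culture, yet a simple brightness gate credits every difference to signaling. A division dye lets us hold n constant, which still leaves F0, S and L free to vary with cell state.

State matters in mouse B cells with an H2B-Venus Notch reporter. At equal n in LPS culture, the more differentiated cells are more often dim, though which term is responsible is unsettled. Hence we also hold stage constant. Even within one mouse subset, marginal zone B cells, about half are dim while rich in the Notch target Hes1. Hence we need an independent readout.

For rat cells, we presume neither fidelity nor failure. We will bin by dye peak and plasma cell markers, compare fluorescence within bins, and measure Hes1 in each bin's dim and bright cells.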